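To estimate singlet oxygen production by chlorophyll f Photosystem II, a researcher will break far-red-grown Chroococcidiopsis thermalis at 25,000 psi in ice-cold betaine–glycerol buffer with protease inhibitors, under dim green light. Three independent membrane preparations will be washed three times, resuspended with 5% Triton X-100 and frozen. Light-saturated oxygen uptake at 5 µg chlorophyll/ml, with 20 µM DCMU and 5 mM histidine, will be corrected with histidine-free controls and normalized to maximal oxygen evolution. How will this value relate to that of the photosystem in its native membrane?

Histidine traps singlet oxygen, so the extra oxygen uptake reports production by any illuminated pigment in the sample. Assigning it to native Photosystem II requires the chlorophyll to remain properly bound and the centres to retain their normal electron transfer.

Cell breakage could damage centres or release pigment, but cold buffer, betaine, glycerol, protease inhibitors and dim light limit this, and three washes remove soluble material. That contribution alone is probably modest.

The final resuspension is much more serious. Triton X-100 at 5% is roughly 300 times its critical micelle concentration. For a stock at around 1 mg chlorophyll/ml, it represents a 50:1 detergent-to-chlorophyll mass ratio, ample to dissolve thylakoids. It is also likely to uncouple some chlorophyll and disturb the oxygen-evolving complex and quinone acceptor site. No wash follows, so the released pigment stays in the sample, and dilution for the assay will not rebuild the membrane.

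Both parts of the ratio are affected. Chlorophyll in micelles, separated from carotenoids and reaction centres, forms triplets with high yield and sensitizes singlet oxygen far more efficiently than bound antenna pigment. Even a few percent released, including from the abundant Photosystem I, could rival the true signal. Histidine-free controls cannot subtract this, because it is real singlet oxygen. Meanwhile, lost oxygen evolution shrinks the denominator, so normalization compounds the error. Independent preparations would all share it.

The value will therefore most likely overestimate that of the photosystem in its native membrane, possibly severalfold, although the factor cannot be predicted. It describes a detergent extract and cannot be attributed specifically to chlorophyll f Photosystem II. The membranes should instead be resuspended and frozen in detergent-free betaine–glycerol buffer. Comparing split aliquots with and without Triton for uptake, oxygen evolution and free-chlorophyll fluorescence near 675 to 680 nm would show the size of the artefact.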